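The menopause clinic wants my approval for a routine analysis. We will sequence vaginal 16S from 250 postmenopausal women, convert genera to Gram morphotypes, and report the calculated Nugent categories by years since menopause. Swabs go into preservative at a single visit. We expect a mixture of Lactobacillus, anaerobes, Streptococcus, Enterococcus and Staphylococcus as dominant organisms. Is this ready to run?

The plan calculates what a microscopist would say without ever asking one. Such conversions are least trustworthy where the specimens differ from those the scale was made for, since the rules may no longer describe actual readings.

Our coccus-dominated samples would collect four points for lacking lactobacilli and be called intermediate. Yet in reproductive-age women, Enterococcus- and Staphylococcus-dominated communities most often score 0–3. The reason is unknown, so I can only suspect the same after menopause. If it holds, we'd report intermediate smears that nobody would see.

It isn't ready, because low Lactobacillus reads can't guarantee a higher score. I'll add a smear at the visit and have it read blind. I'll assign subtypes against fixed centroids, keep Streptococcus, Enterococcus and Staphylococcus separate, and tabulate scores for each. Any predictions for this clinic will come from those pairs.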